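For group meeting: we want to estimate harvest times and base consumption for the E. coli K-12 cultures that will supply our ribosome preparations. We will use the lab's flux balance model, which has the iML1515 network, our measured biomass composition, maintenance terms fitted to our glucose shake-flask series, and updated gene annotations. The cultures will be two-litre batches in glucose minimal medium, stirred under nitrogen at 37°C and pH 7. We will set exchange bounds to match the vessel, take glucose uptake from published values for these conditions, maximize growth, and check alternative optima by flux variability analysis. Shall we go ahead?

Under nitrogen, our cells will ferment, so we should look at what happens to their ATP budget. Mixed-acid fermentation yields a little under three ATP per glucose, against roughly twenty with respiration. The network contains the necessary pathways, and closing oxygen uptake will engage them. An anaerobic glucose uptake near 18 mmol per gram per hour then supplies about 50 mmol of ATP per gram per hour.

Our maintenance terms, though, came from shake flasks, which were presumably aerobic. Those fitted values absorb any error in the assumed efficiency of respiration, along with costs specific to growing in air, and may not carry over, though findings on this vary from lab to lab. If we subtract 7 for non-growth maintenance and charge a total of 110 mmol of ATP per gram of new biomass, we get growth near 0.39 per hour. Charging 80 gives 0.54. These figures are only illustrative, but across a hundredfold expansion they mean twelve hours versus eight and a half. With doubling times under two hours, we could miss the exponential-phase harvest that we want for ribosomes. Flux variability analysis would not warn us, because every alternative optimum shares the same maintenance assumptions.

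The other inputs worry us less. A ten percent error in published uptake shifts harvest by about an hour, while modest changes in biomass composition or annotation should matter less still. Base demand per glucose is also fairly well constrained, at around two to two and a half equivalents, because most carbon ends up in fermentation products. The timing of that demand, and the amount per gram of cells, would inherit the growth error.

We should go ahead, but first recalibrate growth-associated maintenance against one batch in the actual vessel under nitrogen, following biomass, glucose and base addition. One batch cannot separate both maintenance terms, so we will hold the non-growth term fixed and use the fit only for these conditions.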